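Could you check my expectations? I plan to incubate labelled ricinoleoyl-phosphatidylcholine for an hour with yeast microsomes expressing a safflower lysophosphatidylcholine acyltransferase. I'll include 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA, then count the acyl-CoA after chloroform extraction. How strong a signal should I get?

Your product stays among enzymes you didn't choose, and whatever remains active keeps changing things. Cloners meet this when a leftover polymerase extends primers into dimers during the digestion meant to remove them.

Your unwanted workers are yeast thioesterases, so expect only traces, which could make a good enzyme look dead. They happen to hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA without albumin. Albumin protects only oleoyl-CoA, and your unlabelled ester won't stop nearly all the product becoming free acid.

Keep the chloroform phase, isolate that acid by thin-layer chromatography, and report acid plus acyl-CoA, minus an empty-vector control. Also run a tube with dithionitrobenzoic acid in excess over thiols. By scavenging CoA, it should almost abolish release through transfer, whereas phospholipase release should persist.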